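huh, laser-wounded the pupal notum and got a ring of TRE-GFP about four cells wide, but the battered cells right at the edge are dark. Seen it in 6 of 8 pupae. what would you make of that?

Most likely the edge cells are dead, dying or too damaged to make GFP, while the ring marks survivors mounting a JNK response. TRE-GFP needs transcription, translation and maturation, so dark doesn't necessarily mean JNK was never active. Laser wounds also tear membranes in the nearest cells, letting GFP leak out. Six of eight makes me believe the pattern.

Alternatively, the edge cells may be alive but slow to recover, or have fused into syncytia, which is common around notum wounds and could dilute the signal. Bleaching is worth considering mainly if the gap appeared straight after the shot.

I'd follow a few pupae carrying a red nuclear or junctional marker, imaging before wounding, immediately afterwards and every 15 to 20 minutes for about six hours. Condensed nuclei and extrusion mean death, vanishing borders around intact nuclei mean fusion, and cells that stay and turn green were delayed or bleached. Take a deep enough stack, since the margin can sink out of the focal plane.

If they persist and stay dark, fix and stain for cleaved Dcp-1 and try puc-lacZ as a second readout. That also takes hours to appear and can fade late in apoptosis, so a blank in Dcp-1-positive cells wouldn't rule out earlier JNK activity. Check wound size in the other two pupae as well, because smaller wounds without a dark rim would fit the damage explanation.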